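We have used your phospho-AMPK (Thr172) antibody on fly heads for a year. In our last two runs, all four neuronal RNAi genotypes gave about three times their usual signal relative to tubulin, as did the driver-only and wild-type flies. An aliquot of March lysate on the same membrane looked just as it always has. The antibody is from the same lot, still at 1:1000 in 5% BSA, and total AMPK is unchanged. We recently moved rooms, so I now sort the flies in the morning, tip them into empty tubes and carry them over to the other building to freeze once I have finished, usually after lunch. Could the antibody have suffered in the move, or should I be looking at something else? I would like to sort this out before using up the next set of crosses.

The likeliest cause is the wait in empty tubes. Several hours without food or water can activate AMPK, and would do so in every genotype. Your March lysate looks normal on the same membrane, so the antibody is fine.

These are the causes I would consider, in order:

1. The flies are starving and drying out before freezing. Sort them into food vials, carry them over on food, and tip them into tubes only at the moment of freezing. Better still, bring liquid nitrogen or dry ice to the fly room.
2. Anesthesia or transport is adding stress. Long spells on CO2, crowding in closed tubes and temperature swings can all disturb energy balance. Sort one or two days ahead, keep about 20 flies per vial, use an insulated box, and freeze without anesthesia.
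3. The later freezing time or the new room has shifted the baseline. Return to your old collection time, and check the temperature, light cycle and food.

You can test this with spare wild-type flies and save your crosses. Sort them onto food, allow two days of recovery, and use three tubes for each of four treatments: frozen straight from food in the morning, frozen straight from food after lunch, carried over on food, and carried over after the usual wait in empty tubes. Freeze the last three groups together and run everything beside the March lysate.

If only the empty tubes give a high signal, you have your answer. If both carried groups are high, freeze in the fly room, and if only the morning group is normal, fix the collection time. Should all four be high, check rearing conditions and make fresh lysis buffer with phosphatase inhibitors, keeping the heads frozen until homogenization.

I would leave the last two runs out of your genotype comparisons, since the stress could have masked real differences. Save the lysates, though, as they make useful positive controls.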